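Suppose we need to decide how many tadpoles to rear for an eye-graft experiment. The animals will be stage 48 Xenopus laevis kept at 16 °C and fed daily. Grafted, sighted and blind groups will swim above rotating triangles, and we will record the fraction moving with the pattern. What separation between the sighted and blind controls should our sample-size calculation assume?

To count as following, a tadpole must first swim. Thus the score is s × f, where s is the fraction swimming and f is the fraction of swimmers following. With equal activity, the separation is s × (f sighted − f blind), so halving s halves it.

In practice, though without controlled confirmation, satiated tadpoles often swim too little to score. Withholding food for 24 hours works, giving scores near 0.8 for sighted animals and 0.4 for blind ones. Fast every group for that period, and plan around a control separation of roughly 0.4.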